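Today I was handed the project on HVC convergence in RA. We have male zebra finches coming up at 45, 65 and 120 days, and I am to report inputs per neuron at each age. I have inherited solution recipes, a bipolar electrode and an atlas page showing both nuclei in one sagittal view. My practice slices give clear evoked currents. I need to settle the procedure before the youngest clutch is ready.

Clear responses tell me only that some axons survived. The atlas shows where the nuclei are, but their fibers may leave that plane. A straight axon misaligned by θ crosses a slice of thickness t within t/tan θ, about 600 µm for 300 µm and 26°. I will be stimulating 1 mm dorsal to RA, so flat cutting could cost me inputs.

I will build a 26° wedge, glue each hemisphere's midline face to it with the dorsal edge lowest, and choose the 300 µm slice richest in RA and arriving fibers.

Since the angle is anecdotal, I will first compare wedge and flat hemispheres within practice birds, looking for bigger maximal currents without bigger single-fiber currents. Failing that, I will recheck direction and try adjacent angles. All ages then get one geometry, or I could manufacture apparent pruning.

At −70 mV, with fast inhibition blocked, I need maxima that withstand a tripled stimulus unchanged, and single-fiber successes at 25–75% failures. Each maximum over its age's single-fiber mean gives my lower-bound count.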